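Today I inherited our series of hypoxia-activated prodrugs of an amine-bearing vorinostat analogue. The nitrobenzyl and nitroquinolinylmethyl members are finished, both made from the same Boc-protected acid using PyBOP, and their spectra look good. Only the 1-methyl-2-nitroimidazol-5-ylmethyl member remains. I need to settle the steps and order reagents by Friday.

I am tempted to copy the earlier couplings, but this member would require an unstable alkoxyamine, and using it fresh may not save it. What I really need is the Boc-protected hydroxamic acid, so I will order carbonyldiimidazole and hydroxylamine hydrochloride to make that.

I can then deprotonate it with sodium hydride in DMF at −5 °C, add the chloromethyl nitroimidazole, and leave it overnight at room temperature. I hope for 70–85% O-alkyl product, pending a trial on my scaffold. Given the runaway hazard, I will stay small and avoid heating.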